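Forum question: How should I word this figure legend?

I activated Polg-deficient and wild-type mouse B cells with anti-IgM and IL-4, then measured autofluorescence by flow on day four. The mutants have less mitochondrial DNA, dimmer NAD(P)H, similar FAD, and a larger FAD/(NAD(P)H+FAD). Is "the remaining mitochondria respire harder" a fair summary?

Best answer: They may actually respire less. Brief respiratory blockade raises NAD(P)H, but a longstanding replication defect can leave it stuck near preactivation levels, inflating your ratio. Experience across labs is mixed, so check directly. Rerun both genotypes with unstimulated controls, after 45–60 minutes in media with and without glucose. Then add oligomycin, titrating around 10 µM, and read until NAD(P)H settles. If activated mutants resemble resting cells at baseline and scarcely respond while wild-type cells brighten, write "consistent with impaired respiration" and confirm by measuring oxygen use.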